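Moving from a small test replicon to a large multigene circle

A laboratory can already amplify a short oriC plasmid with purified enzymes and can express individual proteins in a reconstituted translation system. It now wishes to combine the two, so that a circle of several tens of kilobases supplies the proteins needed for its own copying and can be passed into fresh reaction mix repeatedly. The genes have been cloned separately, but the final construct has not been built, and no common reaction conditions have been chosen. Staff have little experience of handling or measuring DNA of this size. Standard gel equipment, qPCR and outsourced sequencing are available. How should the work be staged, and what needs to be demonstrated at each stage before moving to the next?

Establish common reaction conditions on the small plasmid before building the large circle, because incompatibility between replication and translation is the likeliest obstacle.

- First, titrate magnesium, potassium glutamate, NTPs and tRNA at 30 to 37 °C. Proceed when one mix supports both reporter expression and at least tenfold amplification by purified enzymes.
- Next, omit each replication protein in turn and supply its gene, then combine genes in groups. Require gene-dependent replication, and keep supplying any proteins that translation cannot yet make adequately.
- In parallel, practice on an existing BAC of similar size, using wide-bore tips and no vortexing. Show intact recovery and amplification by restriction digests on 0.6% agarose.
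- Assemble the final circle in a single-copy backbone with expression kept silent in the host. Verify it by long-read sequencing and confirm that purified enzymes copy it.
- Demonstrate one self-encoded round, with controls lacking dNTPs or an essential gene. Use qPCR at three spaced sites, with DpnI digestion to remove methylated input, provided the mix lacks Dam.
- Finally, attempt serial transfer, diluting no more than each round amplifies. Start with dialyzed reactions containing 8% (w/v) dextran 200,000 on both sides of the membrane. Crowding suppresses the smaller circles that would otherwise take over, probably by limiting breakage and religation. Require steady full-length yield without accumulating smaller bands, running a dextran-free series alongside for at least three rounds. Archive every round and sequence the last, moving to emulsions if deletions accumulate, as they still may in long series.

Expect the full gene set to strain translation capacity. If it does, a circle encoding a subset, with the remaining proteins supplied, is a sound intermediate goal.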